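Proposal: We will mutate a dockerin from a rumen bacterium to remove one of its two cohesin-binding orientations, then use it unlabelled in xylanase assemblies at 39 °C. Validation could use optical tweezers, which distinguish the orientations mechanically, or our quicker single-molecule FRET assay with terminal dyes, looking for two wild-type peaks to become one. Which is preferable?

Review: The quicker assay lets a tagged molecule speak for an untagged one. Tags can close off interactions, so whatever disappears may have been removed by the tag. Plant microscopists can lose a protein pair's signal from an entire compartment just by swapping its fluorescent tags, possibly through masked targeting. Your missing peak could similarly overstate the mutation's success.

I can only suspect this for your species. In another dockerin, though, a terminal dye selectively weakens one orientation, so a mild mutant looks like a knockout while wild type shows both. Undyed, that orientation still prevails. Use the tweezers on the mutant itself, with and without dyes, under identical conditions. Accept the design only if the unwanted orientation is rare in the unlabelled sample.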